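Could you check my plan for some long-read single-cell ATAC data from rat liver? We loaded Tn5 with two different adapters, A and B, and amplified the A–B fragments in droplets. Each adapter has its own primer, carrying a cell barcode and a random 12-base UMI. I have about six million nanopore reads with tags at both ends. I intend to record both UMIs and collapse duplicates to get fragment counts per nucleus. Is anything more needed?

Most people would treat the two UMIs as independent labels and collapse reads by cell and position, and that is right here. Matching UMIs become common in single-adapter libraries, where a strand's complementary ends can probably fold together and let it copy its own tag. Your fragments have A at one end and B at the other, so they lack that pairing. Each UMI comes from its own primer, and the chance of an exact match is about 4^(−12), or one in 17 million.

Go ahead as planned. Orient each read by its adapters and extract both tags. Correct the cell barcodes against your barcode list, setting aside pairs that cannot belong to one droplet as possible chimeras. Store the A and B UMIs separately, without using either to correct the other.

Then align the inserts and collapse reads sharing a cell barcode and both insertion coordinates. Repeated priming can give one original fragment several UMIs, so report the number of distinct coordinate pairs as your fragment count for each nucleus.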